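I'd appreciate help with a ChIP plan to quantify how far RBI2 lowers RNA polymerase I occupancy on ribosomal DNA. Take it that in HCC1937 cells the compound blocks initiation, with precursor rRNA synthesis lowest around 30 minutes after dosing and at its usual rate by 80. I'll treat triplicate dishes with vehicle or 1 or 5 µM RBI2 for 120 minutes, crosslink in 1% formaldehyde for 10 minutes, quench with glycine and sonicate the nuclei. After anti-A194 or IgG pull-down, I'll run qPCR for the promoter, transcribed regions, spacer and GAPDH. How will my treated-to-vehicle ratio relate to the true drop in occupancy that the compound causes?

The useful comparison is between how long polymerase stays on the gene and how long you wait. Pol I travels at roughly 50–100 nucleotides per second, so it crosses the 13 kb transcribed region in about two to four minutes. When initiation is blocked, the gene empties within minutes, and when initiation resumes it refills about as quickly. Occupancy therefore follows current synthesis closely and keeps almost no record of earlier inhibition.

Your trough is at 30 minutes and synthesis is normal by 80. Fixing at 120 leaves another 40 minutes, enough for ten or more complete rounds of polymerase turnover. For a substantial deficit to persist, fewer polymerases would have to produce the usual output by travelling correspondingly faster, and nothing about an initiation block suggests that. The 5 µM dose might recover later than 1 µM, but on the time course you give I would not count on it.

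Crosslinking also takes time, which could blur a rapid change. However, formaldehyde should arrest transcription within the first few minutes, a small error against a response lasting tens of minutes, and it cannot recover a state that ended 40 minutes earlier.

I expect your treated-to-vehicle ratio to be close to 1 at the promoter and transcribed regions, with the spacer and GAPDH near background. That would accurately describe recovered cells while missing essentially all of the drop. Even a true 80% loss at 30 minutes would read as no effect, and no correction could retrieve it. Make 30 minutes your main fixation point for both doses, with matched vehicle, and add about 15 and 60 minutes to bracket the trough. Keep 120 minutes as the recovery control. Add formaldehyde directly to the drug-containing medium so that polymerase cannot reload during washes, and confirm the trough in parallel dishes with a short metabolic label or 5′ ETS RT-qPCR.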